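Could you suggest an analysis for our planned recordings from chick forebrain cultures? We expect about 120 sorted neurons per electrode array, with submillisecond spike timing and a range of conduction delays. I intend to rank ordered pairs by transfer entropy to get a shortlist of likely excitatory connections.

Shortlist only positively correlated pairs, but settle the lag first, since a mismatched lag can make excitation score negative. Inspect 1 ms cross-correlograms for positive peaks at plausible delays, and try scoring and signing each pair at its peak. Then regress out background, the sender's mean outgoing score times the receiver's mean incoming score, excluding that pair.

Transfer entropy ignores sign, and in simulated networks anticorrelated, mostly unconnected pairs crowd its highest ranks. Living cultures may differ, so check the whole pipeline on simulations resembling your recordings before adopting the shortlist.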